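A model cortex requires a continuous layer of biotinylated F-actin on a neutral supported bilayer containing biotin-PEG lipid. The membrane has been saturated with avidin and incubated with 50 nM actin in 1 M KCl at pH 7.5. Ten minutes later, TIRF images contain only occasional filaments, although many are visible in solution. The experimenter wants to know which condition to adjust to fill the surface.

Lower the KCl to 50 mM. Early coverage scales roughly as concentration × time × encounter rate constant × docking probability, so tight biotin binding cannot compensate for rare docking. Positive avidin promotes docking by attracting negative actin. That attraction's range is about 0.3/√I nanometres, where I is molar ionic strength, giving 1.3 nm at 50 mM but 0.3 nm at 1 M. Reversing the linker's charge reverses the advice, so acidic streptavidin needs high salt, while neutravidin accepts either. This argument is qualitative. Check coverage at both salts, and test specificity with biotin-blocked linker.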